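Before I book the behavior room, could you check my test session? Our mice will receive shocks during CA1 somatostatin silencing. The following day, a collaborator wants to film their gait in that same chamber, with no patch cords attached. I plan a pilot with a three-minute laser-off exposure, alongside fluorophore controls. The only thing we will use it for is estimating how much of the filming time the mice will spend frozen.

A hasty write-up could turn "the mice barely froze" into "the mice formed no memory." That would be unjustified, because silencing these cells during shocks leaves mice with a fear association that appears when the silencing returns. The evidence differs among labs, so anyone making a claim about formation should check their own animals with off-on-off illumination in both the training chamber and a new one.

You only need to know how much freezing the chamber evokes by itself, and the cells will never be silenced during filming. Your laser-off exposure measures exactly that, and adding light would not improve the estimate.

Run the pilot at the same delay as the filming, with the mice untethered and with the same floor, odor, room lighting and handling. Fix your freezing threshold beforehand and score blind to group. Give your collaborator the percentage of time frozen for each mouse, along with each group's mean and spread. Go ahead and book the three-minute sessions as planned.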